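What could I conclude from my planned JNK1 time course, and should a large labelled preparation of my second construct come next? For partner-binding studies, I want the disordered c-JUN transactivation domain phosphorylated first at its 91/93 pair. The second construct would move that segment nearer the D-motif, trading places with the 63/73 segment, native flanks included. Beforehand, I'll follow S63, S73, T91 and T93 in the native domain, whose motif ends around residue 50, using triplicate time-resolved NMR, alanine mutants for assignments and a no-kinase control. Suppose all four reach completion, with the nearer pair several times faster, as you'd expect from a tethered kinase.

A JNK1 molecule docks on the D-motif, and the disordered chain beyond it samples the active site. S63 is about 13 residues away and T91 about 41, so the nearer pair could well arrive more often. But arriving is only the first step. Each site must then settle into the cleft and accept a phosphate before slipping away, and here the pairs differ again. The near sites are serines in separate sequence contexts, while the far sites are threonines crowded into one short threonine- and proline-rich stretch. Once either threonine is phosphorylated, its neighbor also faces a new charge two residues away.

The measurement itself looks sound to me. Alanine mutants secure the assignments, triplicates establish whether a severalfold difference is reproducible, and the no-kinase sample exposes drift or degradation. Completion at all four sites argues against an inaccessible subpopulation or the enzyme dying early. I could conclude that JNK1 phosphorylates all four and prefers 63/73 in the native domain.

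I could not conclude that distance causes that preference, because position, acceptor residue and flanking sequence all change together. The tether explanation predicts this result, but so does a kinase that simply handles those serine sites better.

Now I follow the same kinase onto the second construct. The threonines are closer, but they have brought their native flanks along, as have the serines. If distance dominates, the order reverses. If local sequence dominates, 63/73 still goes first, and the expensive sample contains the wrong intermediate. Even a partial reversal could leave the rates so similar that no stopping time gives mostly 91/93-phosphorylated protein for the binding studies.

I would hold the large preparation and make just enough labelled swapped construct for one time course under the same conditions. If 91/93 nears completion while 63/73 remains largely unmodified, scale up and stop the reaction in that window. Otherwise, abandon the swap and phosphorylate an S63A/S73A domain in the native arrangement, accepting that it models the 91/93-only state without the later serine phosphorylation.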